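A hasty reader of a cytometry plot could conclude that mice lacking the actin regulator Arp2/3 have lost microglia, the brain's immune cells, when those cells have merely left the counting window. After developmental deletion, some lose much of CD11b, the surface protein used to select them, for unknown reasons. Whenever a perturbation weakens an identifying label, change can pass for absence.

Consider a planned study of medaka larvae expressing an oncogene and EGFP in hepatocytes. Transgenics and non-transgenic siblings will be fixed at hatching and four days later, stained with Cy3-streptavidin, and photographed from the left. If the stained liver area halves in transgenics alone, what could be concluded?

Here too, the label depends on the cells being perturbed, so altered tissue may go uncounted. The oncogene corresponds to the deletion, and endogenous biotin, which streptavidin detects, to CD11b. Shrinkage could therefore be exaggerated.

A shared stain can fail in just one group. Zebrafish livers overexpressing UHRF1 lose streptavidin staining between 5 and 7 days post fertilization while remaining visible by EGFP. In medaka this is only a suspicion, so look for green liver lacking Cy3. At an age when transgenics show both signals, trace each independently. If the areas agree, measure transgenics by EGFP and siblings by streptavidin. If they disagree, measure histological sections.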